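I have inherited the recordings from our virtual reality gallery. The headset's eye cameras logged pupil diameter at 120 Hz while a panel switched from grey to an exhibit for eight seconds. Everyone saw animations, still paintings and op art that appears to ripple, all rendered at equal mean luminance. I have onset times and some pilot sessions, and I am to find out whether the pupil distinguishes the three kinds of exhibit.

My first instinct is to allow two seconds for the light reflex, but that could remove the very difference I need. In a headset, as on a monitor, matched categories may diverge within half a second, and a constriction to op art could have faded before I start counting.

I will therefore make the baseline-corrected mean over 0-8 s my primary score. Eight seconds will dilute a transient, so I am also specifying 0-2 s and 2-8 s means now. To catch the dip itself, I will fit diameter = a + b × time at about 400-650 ms and compare each person's slopes across exhibits, looking for negative values.

That interval is not well established, so I will check where our pilot curves part. If exhibits are brighter than the grey panel, the reflex may dominate for longer. I will plot everything and report whether losing the first second alters the answer.

Before attributing anything to seeing ripples, I need non-rippling versions with similar luminance, colours, shapes, contrast and spatial frequency. Until then, I can only call a difference stimulus-specific.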